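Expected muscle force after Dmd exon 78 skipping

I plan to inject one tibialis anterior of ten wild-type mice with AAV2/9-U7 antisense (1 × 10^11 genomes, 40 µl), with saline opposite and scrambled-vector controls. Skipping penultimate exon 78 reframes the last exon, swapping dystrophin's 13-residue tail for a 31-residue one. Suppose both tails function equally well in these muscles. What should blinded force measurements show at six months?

Let's ask what U7 skipping relies on. It was developed largely to restore the reading frame in dystrophic muscle, whereas we are shifting the frame in healthy muscle. Could we lose dystrophin through nonsense-mediated decay? That generally needs a stop codon well upstream of a remaining exon junction. Our new stop lies in the last exon, so the message should survive, and this isoform occurs naturally during development. We should get roughly normal amounts of protein with a tail we have assumed works equally well.

Does delivery depend on leaky dystrophic fibres? AAV9 transduces healthy muscle well, and stable fibres retain its genomes better than degenerating ones, so skipping should last six months. Could the injection itself weaken the muscle? Although 40 µl is large for a roughly 50 mg tibialis anterior, that injury heals within weeks and is matched by saline. The dose is ordinary, and the scrambled vector covers any general vector burden.

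We should therefore see essentially the same absolute and specific maximal force in skipped, saline and scrambled muscles, with specific force roughly 200 to 250 kPa depending on the rig. Any force loss during lengthening contractions should match too, even if RT-PCR shows extensive skipping.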